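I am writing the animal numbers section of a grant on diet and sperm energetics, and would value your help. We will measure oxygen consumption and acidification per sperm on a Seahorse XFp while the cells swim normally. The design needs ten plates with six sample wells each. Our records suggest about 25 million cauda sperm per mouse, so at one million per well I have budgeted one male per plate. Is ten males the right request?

Request about twenty, plus a pilot allowance. Sperm can be measured unattached, but only 1% of a 200 µl suspension lies in the 2 µl reading chamber, so one million gives little signal. Budget eight million per well, which means 48 million, or two males, per plate. Rates remain stable at that density because mixing reoxygenates the cells between measurements. Use the pilot to confirm this in your strain. Also schedule post-run counts for every well, since each rate must be divided by (sperm per µl × 2 µl).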